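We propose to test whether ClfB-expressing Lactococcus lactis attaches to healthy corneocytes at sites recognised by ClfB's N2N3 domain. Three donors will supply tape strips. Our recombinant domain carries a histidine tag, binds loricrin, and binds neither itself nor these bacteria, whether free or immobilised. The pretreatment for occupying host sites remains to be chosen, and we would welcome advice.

Review: The natural choice sets an adhesin's fragment against the intact adhesin. That arrangement can mislead when the two stick together, because the fragment supplies attachment sites as well as covering them. This may be why the domain of another adhesin, FnBPB, can produce clumps without lowering adherence, concealing its ligands' importance.

A bridge has to hold at both ends, however, and your domain has no grip on the bacteria. These are the conditions for ordinary competition, so use ClfB's own domain. Divide each donor's sample among buffer, that domain and a related nonbinding domain. Start with 6 µM protein for 40 minutes at room temperature, wash, and add bacteria for one hour, with an empty-vector strain for background. Count blind, and read a specific decrease as evidence that the bacteria use those sites.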